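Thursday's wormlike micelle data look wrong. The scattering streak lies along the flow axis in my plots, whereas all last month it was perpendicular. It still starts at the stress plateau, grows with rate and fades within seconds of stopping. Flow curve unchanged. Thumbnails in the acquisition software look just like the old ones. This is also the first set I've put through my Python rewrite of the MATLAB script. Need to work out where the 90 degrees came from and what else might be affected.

My best bet is a transposed image in the Python rewrite, since the thumbnails and rheology haven't changed. MATLAB reshapes column-first and NumPy row-first, so I'll check any raw reshape (order='F' matches MATLAB), then x/y indexing and meshgrid. If only the angular plots are off, I'll check the arctan2(y, x) argument order and where zero angle is defined.

The quickest test is to run one of last month's frames through both scripts, comparing after each step. An off-diagonal speck will distinguish a transpose from a rotation. If the arrays match throughout, it's just plotting or labels.

Otherwise, I need to recheck the beam centre, mask, background subtraction, sector averages, orientation angles and anisotropy sign. Even radial averages suffer if the centre is swapped. Meanwhile, Thursday's data can go through MATLAB.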